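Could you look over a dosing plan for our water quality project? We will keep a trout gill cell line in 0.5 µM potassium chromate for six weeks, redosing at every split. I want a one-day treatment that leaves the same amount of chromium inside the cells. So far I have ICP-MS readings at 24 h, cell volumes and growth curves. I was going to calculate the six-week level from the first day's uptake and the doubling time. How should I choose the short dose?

Get the target by measuring chronically exposed cells. Your calculation assumes that each cell keeps taking up chromium at its first-day rate, which forces the prediction upward. Yet passaged human A549 cells can level off at about a third of their one-day burden, even with fresh chromate and slower growth. The evidence is narrow and the cause unsettled, so trout cells need their own ratio.

1. Run 0.5 µM for two weeks on your real splitting schedule. Measure weekly, and continue if the level is still moving.
2. Keep harvest density, medium volume and time since dosing constant. Calculate burden as chromium amount/(cell number × mean cell volume), and subtract untreated background.
3. Repeat your 24 h test at that harvest density.
4. Multiply the test dose by chronic burden/acute burden. Try about one third, two thirds, one, one and a half, and three times this estimate, then interpolate. The answer may well lie below 0.5 µM.
5. Verify the match in sister flasks at week six. Sample a day after feeding and just before the next feed as well, because routine harvests can miss peaks.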